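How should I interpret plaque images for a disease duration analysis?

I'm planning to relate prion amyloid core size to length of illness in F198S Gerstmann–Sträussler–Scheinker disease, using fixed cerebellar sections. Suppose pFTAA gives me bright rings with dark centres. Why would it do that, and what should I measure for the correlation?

Best answer: Those centres are real amyloid cores, which pFTAA and HS-84 fail to label in this tissue. The reason is unknown. Their filament fold might not accept the dyes, or tight packing and fixation might conceal binding sites. The rings are probably co-deposited amyloid-β.

Thioflavin S lights the cores, so switch to it. On adjacent sections, use a mid-region prion protein antibody to confirm them and an amyloid-β antibody to help trim away rings, which thioflavin S can also light. Correlate illness duration with those trimmed core areas.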